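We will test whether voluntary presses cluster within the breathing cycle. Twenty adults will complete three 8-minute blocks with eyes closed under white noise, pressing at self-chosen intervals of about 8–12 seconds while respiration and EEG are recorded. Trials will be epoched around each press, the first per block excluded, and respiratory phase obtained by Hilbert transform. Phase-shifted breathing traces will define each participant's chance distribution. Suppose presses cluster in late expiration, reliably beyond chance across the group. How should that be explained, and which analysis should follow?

Picture what your participant experiences. They sit for eight minutes with sight and sound masked, settle into quiet breathing and wait for the moment to press. The first press comes while they are still settling and has no preceding press to time from. Dropping it removes three of roughly 145 trials, or about 2%, by a rule unrelated to phase. Even if all three fell at the same phase, they could barely move the distribution, so that exclusion won't explain your result.

They also spend longer breathing out than in, often pausing at the end, so randomly timed presses would collect there. Your shifted traces retain that waveform and its dwell times, however, so clustering beyond the surrogates is more than this passive accumulation.

What deserves more thought is how they judge the wait. Eight to twelve seconds is two or three breaths, and breathing is one of the few rhythms they can still perceive. Someone might press at the end of every second or third breath, or adjust a breath as the press approaches. Either would be real coupling, but would change its meaning. Deliberate pacing would have to be fairly widespread to drive the group result, and it should leave visible signs, so ask participants not to count and debrief them afterwards.

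I would explain the result as real coupling between breathing and the timing of voluntary action, with presses favoured in late expiration, without yet claiming that breathing triggers them unconsciously. Check whether the effect survives removing people who report pacing or use a nearly fixed breath count, whether intervals stretch with breath duration, and whether the breath containing the press is distorted. Then use the EEG to test whether readiness potential amplitude varies with respiratory phase. Compare phases at matched times before the press, because the clustering itself will otherwise place the most negative part of the ramp in expiration.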